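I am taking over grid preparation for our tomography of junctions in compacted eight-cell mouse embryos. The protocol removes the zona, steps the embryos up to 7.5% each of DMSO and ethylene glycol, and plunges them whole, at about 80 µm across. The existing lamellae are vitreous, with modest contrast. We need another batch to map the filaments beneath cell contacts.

Is there cryoprotectant to spare here? It costs contrast needlessly when a whole-embryo recipe is carried over to isolated blastomeres, which vitrify at just 2.33% of each. Our embryos go onto the grid intact, and must do so to preserve the junctions. This is therefore the specimen the recipe was meant for, and the single-cell dose would risk crystalline ice. I will keep the usual series of 1.75% and 2.33% for three minutes apiece, 3.5% for six and 7.5% for three, then blot and plunge.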